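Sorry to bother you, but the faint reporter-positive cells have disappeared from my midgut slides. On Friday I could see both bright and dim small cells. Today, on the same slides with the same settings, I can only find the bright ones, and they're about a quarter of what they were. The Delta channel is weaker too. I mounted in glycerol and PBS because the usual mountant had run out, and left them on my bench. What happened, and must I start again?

The likeliest cause is that the slides faded, because glycerol and PBS contains no antifade and they sat warm and in the light. Antibodies can also slowly dissociate in that mixture. Both channels weakening fits this, and a fourfold drop would put your dim cells below background.

You probably need new guts for the measurements, but not a new cross if you still have siblings. First, image a properly stored slide or fluorescent beads with Friday's settings. If those are weak too, clean the objective and have the laser power checked, as your slides may be fine.

If it is the slides, any images from Friday remain usable, but don't measure intensities or count positive cells now, since you would selectively miss the dim ones. For irreplaceable samples, float off the coverslip in PBS, wash and restain, adding an antibody against the reporter. That may recover the pattern, though the levels won't be comparable.

Next time, use Vectashield or ProLong, or make your own from 90% glycerol, 20 mM Tris at pH 8 and 0.5% n-propyl gallate. Seal the slides, store them dark at 4°C and image all groups within a few days. If the mountant runs out again, stained guts will keep over a weekend in PBS in the fridge, wrapped in foil.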